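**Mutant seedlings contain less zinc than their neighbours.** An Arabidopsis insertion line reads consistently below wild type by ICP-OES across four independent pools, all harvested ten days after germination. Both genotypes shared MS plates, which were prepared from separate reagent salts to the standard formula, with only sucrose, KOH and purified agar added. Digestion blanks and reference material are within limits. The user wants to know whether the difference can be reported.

The usual approach is to compare genotypes directly on shared plates, which can mislead when a commercial premix contains citrate. This chelator can reduce seedling iron and affect zinc unequally between genotypes, so sharing a plate gives no protection. These plates, however, were made from separate salts to the standard formula, and none of the additions supplies citrate. Go ahead with the ordinary comparison. Divide mean mutant zinc by mean wild-type zinc, test the difference using pools as replicates, and report it with the recipe and harvest age.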